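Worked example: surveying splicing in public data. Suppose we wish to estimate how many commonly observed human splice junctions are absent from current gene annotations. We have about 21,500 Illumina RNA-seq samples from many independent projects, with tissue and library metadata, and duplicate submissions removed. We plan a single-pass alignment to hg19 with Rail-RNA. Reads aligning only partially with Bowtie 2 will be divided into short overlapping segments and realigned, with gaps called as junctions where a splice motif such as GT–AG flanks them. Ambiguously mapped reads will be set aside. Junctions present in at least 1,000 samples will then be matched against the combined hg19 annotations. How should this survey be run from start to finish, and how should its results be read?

A read spanning a splice junction aligns as two blocks separated by an intron. Rail-RNA finds these blocks from the sequence itself, so annotated and unannotated junctions face the same test.

Could the aligner make the same false call in 1,000 samples? It could, since recurrence removes random errors but not systematic ones. To distort the estimate, however, thousands of false junctions would each need a repeatable, unambiguous split alignment with a splice motif at exactly the right positions. The main sources of such errors are repeats and paralogues, which are largely removed by setting ambiguous reads aside. Reads that align fully are never split, and a single pass limits the propagation of false calls. Some artefacts will remain, but they are unlikely to change a broad count.

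We therefore align all samples with identical settings, record each junction's coordinates, strand and supporting samples, and retain those found in at least 1,000, about 4.7% of the collection. We match these exactly against the combined annotations, using consistent coordinate conventions. Unmatched junctions are divided into new pairings of known sites, those with one known site, and those with neither, and are summarised by tissue and library type.

The unmatched count, divided by all retained junctions, estimates the share of commonly observed splicing that annotation misses. For illustration, 45,000 out of 300,000 would be 15%. This is good evidence of incomplete annotation, although it measures occurrence and does not establish function.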